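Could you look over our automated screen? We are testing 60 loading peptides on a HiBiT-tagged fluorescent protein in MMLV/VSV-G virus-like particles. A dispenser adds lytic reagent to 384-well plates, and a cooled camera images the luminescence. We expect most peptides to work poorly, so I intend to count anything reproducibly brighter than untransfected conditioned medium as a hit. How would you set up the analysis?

Base your cutoff on untagged particles. Whatever the detector, these particles can yield signal without HiBiT, so your medium threshold could pass peptides that load nothing.

Include about three independent, identically prepared untagged batches on each plate, and measure p30 for all samples. After removing buffer signal, calculate tagged signal minus untagged signal × (tagged p30 input/untagged p30 input), staying within the linear range. Call a hit only when this exceeds three standard deviations across untagged batches at the same input, and verify faint hits by immunoblot.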